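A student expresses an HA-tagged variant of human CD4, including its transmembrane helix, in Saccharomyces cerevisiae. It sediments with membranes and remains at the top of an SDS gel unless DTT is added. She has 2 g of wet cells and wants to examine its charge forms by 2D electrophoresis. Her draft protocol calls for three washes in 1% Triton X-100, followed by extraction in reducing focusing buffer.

Drop the Triton washes and dissolve the membranes directly in complete reducing focusing buffer.

**1. Why would cleaning the pellet as drafted put her result at risk?**

Her variant can aggregate while still anchored in the membrane. Triton can make such aggregates grow, probably by uncovering transmembrane segments that then stick together. Afterwards they may need SDS or guanidine hydrochloride plus reductant to dissolve. She could lose most of her CD4 and wrongly call it inherently insoluble. The mechanism is unproven and the evidence is narrow, so she should verify recovery herself.

**2. How should she process her 2 g of cells?**

She should lyse them in 50 mM sodium phosphate pH 7.2 with 5 mM EDTA and 1 mM PMSF, then clear debris for 5 minutes at 800 × g. Harder preclearing risks pelleting the target. Spinning the supernatant for 45 minutes at 16,000 × g and 4°C brings down the membranes. A rinse in 2 mL of the same buffer, followed by another spin, is optional.

Next she drains the pellet, adds about 1 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mixes for an hour at room temperature. After 45 minutes at 16,000 × g and 20°C, she saves both fractions and brings the liquid to 0.5% ampholytes for focusing.

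**3. How can she tell whether it worked?**

She boils the remaining solid in 4% SDS with DTT and probes the same percentage of each fraction for HA. With supernatant signal S and pellet signal P, recovery is S/(S + P). An unwashed portion provides the benchmark for any wash. In a portion extracted without DTT and spun for the entire 45 minutes, a shift into the pellet supports disulfide linkage. Finally, she blots the 2D gel to confirm that CD4 actually focused.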